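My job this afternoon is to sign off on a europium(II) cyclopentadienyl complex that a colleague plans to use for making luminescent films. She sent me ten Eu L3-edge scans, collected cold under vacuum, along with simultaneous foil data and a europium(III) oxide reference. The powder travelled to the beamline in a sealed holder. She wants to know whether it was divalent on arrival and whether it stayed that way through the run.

Ordinarily I would read the valence from the white-line position, a test that falters when the extra electron occupies a diffuse 5d orbital. In 4fⁿ5d¹ tris-cyclopentadienyl complexes such as those of Tb(II), the peak hardly moves. There I would need second derivatives, looking for a minimum 2–3 eV below the precursor's peak that weakens in a mixture and is missing from intact product.

This sample contains europium, though. Eu(II) is 4f⁷5d⁰, so the divalent and trivalent peaks should be roughly 8 eV apart, and the ordinary reading is sound.

I will align the scans to the foil, subtract the background and normalize the edge steps. Next I will locate the maxima from dμ/dE = 0 and compare the complex with the oxide. A dominant peak about 8 eV below the oxide's means mostly Eu(II), while a peak at the oxide's energy signals Eu(III). Finally, I will overlay scans one and ten. If the lower peak dominates both and the upper one has not grown, I will tell her that the complex arrived and remained predominantly divalent.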